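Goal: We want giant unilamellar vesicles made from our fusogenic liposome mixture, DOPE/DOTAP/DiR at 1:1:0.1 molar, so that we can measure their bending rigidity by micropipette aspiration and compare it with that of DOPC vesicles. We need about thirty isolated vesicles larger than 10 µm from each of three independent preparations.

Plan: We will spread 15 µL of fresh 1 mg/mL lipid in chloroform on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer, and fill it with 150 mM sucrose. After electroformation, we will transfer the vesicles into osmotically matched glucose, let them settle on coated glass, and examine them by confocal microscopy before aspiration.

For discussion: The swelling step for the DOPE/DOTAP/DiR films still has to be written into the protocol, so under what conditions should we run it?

Electroformation needs a film that hydrates into fluid bilayers. For DOPC, room temperature provides that, and for many other mixtures we would warm the chamber to get above the chain melting transition. All the phospholipid and DOTAP chains here are oleoyl, however, and both lipids melt at around freezing or below. Heating gains us little, and the small DiR fraction is unlikely to make the film solid.

The transition that matters more lies in the other direction. Nearly half our lipid is DOPE, which on its own leaves the bilayer phase for an inverted hexagonal phase at around 10°C. Warming increases that preference by making the chains bulkier relative to the small headgroup. DOTAP opposes it, especially in our salt-free sucrose, where charge repulsion is strong, so room temperature swelling may work. But we chose this mixture because it fuses readily, and we don't know how DiR shifts the balance. If we simply copy the DOPC conditions, we risk getting dense lipid clumps and fused structures with few clean giant vesicles. Cooling should favor bilayers while leaving the chains fluid.

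The rest of the plan gives us less reason to worry. Vacuum drying deals with residual chloroform, and matched glucose avoids osmotic shock. Without added salt, we have no need for the high frequencies used to swell vesicles in saline. A modest voltage should also limit oxidation of the unsaturated chains, although swelling will probably be slower in the cold.

We should therefore swell at about 4°C, using precooled sucrose and a 10 Hz sine wave of about 1 V across the 1 mm gap for two to three hours. We are fairly confident that heating is the wrong direction, and only moderately sure that cooling will beat room temperature, so our first preparation should include a room temperature chamber for comparison. Because vesicles formed cold could change on warming, we should do the planned confocal inspection after they reach the aspiration temperature, which must be the same as for DOPC.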